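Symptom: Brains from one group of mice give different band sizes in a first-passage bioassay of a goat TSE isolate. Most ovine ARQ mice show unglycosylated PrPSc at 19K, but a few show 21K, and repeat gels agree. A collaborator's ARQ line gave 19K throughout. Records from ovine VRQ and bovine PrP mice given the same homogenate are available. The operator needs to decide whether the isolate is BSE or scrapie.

Recipients influence band size, so BSE itself can yield occasional 21K brains, even when another line with identical PrP never does. Type brains individually and compare transmission across hosts. For each line, multiply the fraction positive by a score for the positives' mean survival: 1.00 below 200 days, dropping one sixth per 100-day band to a minimum of 0.17. Suspect BSE when VRQ scores below both ARQ and bovine mice. Exclude it only when this profile and the blots both indicate scrapie. Supporting evidence is limited, so verify with references in each line.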